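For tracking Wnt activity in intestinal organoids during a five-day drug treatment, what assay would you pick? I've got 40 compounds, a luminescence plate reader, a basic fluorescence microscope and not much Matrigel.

I'd use a TCF/LEF luciferase reporter, introduced by lentivirus, in 384-well plates. A secreted luciferase such as Gaussia lets you follow the same wells for all five days.

- Seed roughly 50 to 100 fragments in 10 µL of 50% Matrigel. Forty compounds in triplicate plus controls need under 1 mL.
- Sample daily, replacing medium and drug each time so each reading covers 24 hours.
- Include vehicle, CHIR99021 at 3 µM, and R-spondin withdrawal.
- Photograph wells and finish with CellTiter-Glo 3D, since toxicity mimics inhibition.

Confirm hits by Axin2 and Lgr5 qPCR. If you can't spare several weeks to make the line, screen by Axin2 qPCR at 24 hours and save the time course for hits. An existing fluorescent reporter is useful for locating activity, but harder to quantify.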